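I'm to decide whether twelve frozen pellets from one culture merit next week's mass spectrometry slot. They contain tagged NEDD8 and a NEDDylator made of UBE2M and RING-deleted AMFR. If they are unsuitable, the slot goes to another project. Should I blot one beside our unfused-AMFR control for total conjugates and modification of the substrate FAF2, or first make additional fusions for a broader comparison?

This construct keeps nearly the whole protein, and retained pieces can mask what a smaller one could do. An RNA can similarly misfold when partly trimmed and recover when trimmed further, probably because stray strands are gone. With AMFR, the membrane-containing RING deletion labels poorly while short cytosolic CUE fusions work, so I expect a weak blot.

That would mislead me if I used it to judge whether AMFR can support labeling, or which domains are needed. But my question concerns only these pellets. However well a shorter fusion performed, it would add no labeled protein to cells already frozen. Any interference is part of what I need to measure.

I'll blot one pellet against the control, submit the rest if both activity tests pass, and otherwise release the slot.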